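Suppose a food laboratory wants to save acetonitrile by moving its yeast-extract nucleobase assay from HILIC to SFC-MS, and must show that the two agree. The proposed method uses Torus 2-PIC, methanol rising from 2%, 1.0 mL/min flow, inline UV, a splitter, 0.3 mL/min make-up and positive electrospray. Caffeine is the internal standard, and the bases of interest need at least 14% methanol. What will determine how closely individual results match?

Raise the starting methanol to about 10%, for this reason. Concentration follows analyte area divided by caffeine area, so independent relative standard deviations combine approximately as

RSD(ratio)² = RSD(analyte)² + RSD(caffeine)².

Starting at 2%, caffeine contributes about 15% despite make-up and steady retention, likely through spray pulsation. The ratio therefore scatters at least that much.

That starting higher shrinks this term without spoiling separation rests on experience alone. Run six injections per start, comparing UV and MS area RSDs for caffeine and one base. If caffeine's MS-only scatter falls and the bases stay separated, transfer at 10%.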